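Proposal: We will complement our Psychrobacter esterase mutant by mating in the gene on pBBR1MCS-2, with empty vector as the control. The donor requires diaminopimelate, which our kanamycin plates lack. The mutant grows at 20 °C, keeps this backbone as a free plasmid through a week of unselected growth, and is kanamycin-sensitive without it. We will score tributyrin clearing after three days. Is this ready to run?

Review: Donor overgrowth is the usual objection, but this donor cannot grow on your plates.

I paused over using a general-purpose vector in an uncommon host. A delivered plasmid yields colonies only if the recipient goes on copying it. Some Psychrobacter strains probably cannot copy pBBR1, although laboratories report mixed results, so in an untested strain I would ask for a native-replicon shuttle, checked empty first.

Your mutant, however, already maintains this very backbone for longer than the assay lasts. That is what such a check would establish, and a vector known to replicate in the recipient needs no replacement. Clone into pBBR1MCS-2 and proceed as written.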